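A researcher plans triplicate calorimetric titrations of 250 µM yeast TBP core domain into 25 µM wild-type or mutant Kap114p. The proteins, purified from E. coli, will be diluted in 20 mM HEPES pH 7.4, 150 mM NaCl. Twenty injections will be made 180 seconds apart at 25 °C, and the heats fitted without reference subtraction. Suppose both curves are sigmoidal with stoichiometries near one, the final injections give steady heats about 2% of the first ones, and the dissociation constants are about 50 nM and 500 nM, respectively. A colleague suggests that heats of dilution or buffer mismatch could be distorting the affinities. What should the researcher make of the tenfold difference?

A TBP molecule waits in the syringe at 250 µM for up to about an hour, then is abruptly diluted into the cell. Early in the run it meets abundant free Kap114p and binds. Late in the run it finds almost none, but experiences much the same dilution and change of buffer. The final injections therefore show approximately how large the background heat is.

That background is only about 2% of the initial signal, and some of the mutant's final heat may still be binding. Leaving it unsubtracted could shift a fitted dissociation constant by roughly tens of percent. A tenfold error would require a background large and variable enough to reshape the transition, which the small, steady tails argue against. Both titrations also use the same titrant and buffer, so their biases should tend in the same direction.

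TBP could also self-associate or aggregate while waiting at 25 °C. Substantial loss of active protein would move the apparent stoichiometry away from one, and substantial heat from dimer dissociation would persist in the late injections. Neither is seen. Any modest competition from dimerisation would affect both measurements and is unlikely to create their difference.

Finally, the cell concentration divided by the dissociation constant is about 500 for wild type and 50 for the mutant. Both are within the usable range, although only a few injections will define the steep wild-type transition. This makes 50 nM the less precise value, but the broader mutant transition remains readily distinguishable.

The researcher should accept that the mutation weakens binding roughly tenfold under these conditions, corresponding to about 1.4 kcal/mol at 25 °C. Refitting with a constant heat offset may refine the values, but dilution or buffer mismatch is very unlikely to explain the difference.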